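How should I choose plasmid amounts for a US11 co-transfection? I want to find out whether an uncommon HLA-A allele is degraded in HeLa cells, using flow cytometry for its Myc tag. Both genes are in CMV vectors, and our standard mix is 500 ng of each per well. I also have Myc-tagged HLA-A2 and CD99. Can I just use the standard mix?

Don't rely on that mix alone. CMV-driven MHC class I can remain largely stable in HeLa even while US11 binds it, so a sensitive allele could pass for resistant.

Keep US11 at 500 ng and try your allele at 500, 100 and 25 ng, each with and without US11. Bring every well to 1,000 ng with promoterless DNA. Treat HLA-A2, your sensitive control, and CD99 the same way, and read at 20 hours.

For each dose, divide the signal with US11 by the signal without it, then divide by the equivalent CD99 ratio. One minus that number is the fractional loss. If it grows with dilution, high expression was hiding degradation, and you should use less plasmid.

Confirm with a 30-minute label and chases of 0 and 45 minutes, since surface staining can miss the destruction of new protein. A claim of resistance needs weak loss despite lower expression per cell, degradation of HLA-A2, and no US11-dependent turnover in the chase.

Unless 500 ng already gives strong, specific loss, adopt the smallest dose you can measure reliably.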